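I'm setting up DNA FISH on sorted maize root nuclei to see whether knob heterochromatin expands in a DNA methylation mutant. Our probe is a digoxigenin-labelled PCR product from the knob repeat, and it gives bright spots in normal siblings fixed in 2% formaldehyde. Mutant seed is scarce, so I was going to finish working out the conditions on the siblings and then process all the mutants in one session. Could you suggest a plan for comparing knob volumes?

People usually perfect the protocol on wild type to save mutant material, but this cannot reveal a failure confined to the mutant. Formaldehyde fixation that gives bright control spots can abolish mutant signal, even from a very abundant repeat. Partial loss is also dangerous, because the knobs you miss may be the most altered ones. Spend a few mutant seedlings on testing lighter fixation first.

1. Divide roots of each genotype among 0.1%, 0.3% and 1% formaldehyde. Stock volume equals final volume × target concentration / stock concentration, so 20 mL takes 125 µL, 375 µL or 1.25 mL of 16% stock. The lowest concentration is a working value for one repeat in a Marchantia lamina mutant, and maize may need something different.
2. Keep time and temperature identical. Thirty minutes under vacuum is a reasonable start. Sort and hybridize the samples in parallel.
3. Select intact nuclei by DAPI before viewing the probe channel, then record what fraction show signal. Count weak, spread-out labelling too.
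4. Pick one concentration with good nuclear outlines and high, comparable detection in mutants and siblings. This choice matters more than any later image processing.
5. If the mutant gives nothing, hybridize root-tip chromosome spreads fixed in 3:1 ethanol and acetic acid. Labelled knobs there show that the target is present, so return to the preparation and reduce the formaldehyde.
6. Make sure sibling knobs look as they normally do at the chosen concentration. That cannot exclude damage specific to the mutant, so also compare nuclear size and shape before and after hybridization in each genotype. Swelling could imitate expansion.
7. Fix the remaining seedlings identically and measure knob volumes, adding distance to the nuclear edge if position interests you. Leave your earlier 2% images out of this comparison, and give each genotype's detection rate with its results.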